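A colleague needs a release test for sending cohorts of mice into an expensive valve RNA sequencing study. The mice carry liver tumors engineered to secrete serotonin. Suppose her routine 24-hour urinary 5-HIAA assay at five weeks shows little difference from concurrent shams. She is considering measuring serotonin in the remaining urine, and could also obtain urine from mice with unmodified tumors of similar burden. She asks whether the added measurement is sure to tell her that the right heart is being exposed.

No, although she should add it. With 5-HIAA alone she could discard a useful cohort, because in such mice that marker can look normal even as the right heart valves roughly double in volume.

Urinary serotonin can reveal the missing difference, but labs do not all find the same pattern. It can also sit near the detection limit, and an increase might partly reflect tumor burden. She should first confirm quantification in spiked urine. She should then measure serotonin, 5-HIAA and creatinine in about seven tumor mice and seven shams, compare log(serotonin/creatinine), and see which marker separates her groups. The unmodified tumors belong in the same run. If they also raise serotonin, she should regard the signal as nonspecific and verify the peak by LC-MS/MS.

Even a specific urinary rise does not locate the exposure. Since her sequencing study depends on selective right heart exposure, she should compare serotonin in right ventricular and peripheral blood from extra animals, and obtain that result before committing the sequencing budget.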